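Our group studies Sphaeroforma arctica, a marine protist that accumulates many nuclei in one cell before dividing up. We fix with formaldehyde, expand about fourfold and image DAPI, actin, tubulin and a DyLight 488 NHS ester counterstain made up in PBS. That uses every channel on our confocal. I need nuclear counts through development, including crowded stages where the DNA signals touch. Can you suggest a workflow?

Try changing the counterstain's diluent. In expanded Plasmodium-infected red cells, this dye marks protein-dense structures in plain PBS but traces cell membranes and nuclear envelopes in 3% BSA/PBS. Such rims help divide neighbours that a DAPI threshold would join. The evidence is narrow and the mechanism unknown, so your organism needs its own validation.

1. Halve one gel after blocking and primary antibodies.
2. Stain both halves with 10 µg/mL ester, DAPI and secondaries, using PBS for one and 3% BSA/PBS for the other. The BSA must accompany the dye, even though it carries competing amines.
3. Shake gently in darkness for 2.5 hours at room temperature, give three 10-minute PBS/Tween-20 washes and re-expand.
4. Take slices 0.2–0.3 µm apart and look for nuclear rims, regardless of overall brightness.
5. If rims appear, subtract NHS from DAPI, threshold automatically and compare the objects with manual counts.

If rims are missing or subtraction hollows out nuclei, use manually corrected DAPI segmentation instead.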